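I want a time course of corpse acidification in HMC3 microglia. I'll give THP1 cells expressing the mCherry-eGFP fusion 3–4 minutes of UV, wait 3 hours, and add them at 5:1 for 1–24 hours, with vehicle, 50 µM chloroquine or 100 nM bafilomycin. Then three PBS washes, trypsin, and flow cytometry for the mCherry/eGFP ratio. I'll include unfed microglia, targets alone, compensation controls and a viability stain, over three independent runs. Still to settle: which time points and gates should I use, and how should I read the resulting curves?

The ratio depends on mCherry staying fluorescent while eGFP is quenched, so the relevant detail is their acid sensitivity. The pKa of eGFP is about 6, and that of mCherry is about 4.5 or lower. At a phagolysosomal pH of 4.5–5, eGFP loses roughly 90% or more of its signal, while mCherry keeps roughly half or more. Any dimming of mCherry only compresses a severalfold rise, so the ratio will report acidification well.

**Time points.** Harvest at 1, 2, 4, 8 and 24 hours, with all three treatments at each. Add the drugs 30–60 minutes before feeding and keep them present. Put harvested cells on ice and run them promptly, unfixed, since fixation collapses the pH gradient.

**Gates.** Select HMC3 cells by scatter, using targets alone to exclude free corpses, then take singlets and viable cells. After compensation, set the mCherry-positive gate on unfed microglia. Do not require eGFP positivity, which would discard the most acidified cargo. Within that gate, calculate mCherry/eGFP per cell, and define acidified cells as those above roughly the 99th percentile of the ratio in time-matched targets alone.

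**Curves.** Plot the percentage of mCherry-positive microglia for uptake, and their median ratio and percentage acidified for maturation. Treat each independent run as one replicate.

With vehicle, expect the ratio to start near the target value, rise over the first several hours and then level off. Because feeding is continuous, later samples mix fresh and older cargo, and some late eGFP loss reflects digestion. Bafilomycin should hold the ratio close to baseline, and chloroquine should blunt the rise, often less completely. Interpret the 24-hour drug samples alongside their viability.

A ratio that climbs with vehicle and stays low with bafilomycin, among cells that have taken up cargo, is the evidence for acidification. The time at which the curves separate marks its detectable onset.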